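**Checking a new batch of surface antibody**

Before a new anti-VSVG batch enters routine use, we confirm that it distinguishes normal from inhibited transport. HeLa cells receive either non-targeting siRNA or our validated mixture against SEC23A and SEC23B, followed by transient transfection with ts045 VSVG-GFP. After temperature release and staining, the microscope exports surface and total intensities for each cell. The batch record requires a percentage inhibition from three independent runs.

The usual analysis takes one median per condition, which can hide a defect confined mostly to bright cells. That happens when SEC23A alone is depleted, probably because SEC23B still handles modest loads, and it calls for reporting by expression level. Our mixture removes both paralogs and inhibits transport at ordinary loads too, so pooling is appropriate here.

1. Titrate the antibody and use exposures below saturation, because a ceiling in either channel distorts the ratio.
2. Include every healthy, GFP-positive cell. Requiring surface signal would discard the most strongly blocked cells.
3. Subtract background from each channel and divide surface by total intensity, so that delivery is expressed relative to the cargo made.
4. Take one median per condition in each run, since medians resist occasional segmentation errors.
5. Calculate R = depleted median / control median within each run to cancel daily staining differences.
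6. Record 100 × (1 − R) for each run, with the mean and spread, because runs are the independent units. If inhibition is weak, verify both knockdowns before blaming the antibody.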